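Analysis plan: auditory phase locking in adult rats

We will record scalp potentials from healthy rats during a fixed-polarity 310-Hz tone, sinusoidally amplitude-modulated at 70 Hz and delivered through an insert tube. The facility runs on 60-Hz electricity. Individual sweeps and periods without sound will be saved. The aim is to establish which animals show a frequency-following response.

These recordings arise when neurons lock to a sound with three components: the carrier and a sideband on either side, spaced by the modulation rate. Locking to 240, 310 or 380 Hz therefore qualifies as a frequency-following response.

Scoring the carrier alone misses the occasional healthy human listener who passes only at the upper sideband. That finding rests on limited evidence with a 220-Hz tone and is not established for rats or our stimulus. We will tabulate detections by frequency to check whether it occurs here.

Targets will be fixed before any response is inspected. We will exclude 240 Hz because it is the fourth mains harmonic, leaving 310 and 380 Hz. The carrier stays because, in people, it is detected more often than the sideband. The envelope response at 70 Hz will have its own analysis.

Accepted sweeps will be averaged in the time domain before the spectrum is computed. Polarity is fixed, so no subtraction of polarity averages is needed. For every rat, we will subtract the resting power spectrum, compare each bin against the mean of the remaining bins by permutation, and seek a significant peak within ±2 Hz of each target.

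Two controls will precede classification. First, because a second target gives noise another opportunity, the entire either-frequency rule will be applied to separate, matched silent epochs. It will be made stricter if its pass rate exceeds our intended false-positive rate. Second, we will record with the insert tube clamped. Electrical pickup from the stimulus includes its sidebands, so any peak that persists will be ineligible as a neural response.

Animals with no passing target will have their noise and sweep counts reviewed and will then be listed as "not detected," without an inference of impairment. A rat that clears the controls at either 310 or 380 Hz will be classified as a responder, with the passing frequency stated.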